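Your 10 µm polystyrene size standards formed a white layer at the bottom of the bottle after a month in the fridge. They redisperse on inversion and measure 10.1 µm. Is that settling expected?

Yes, that settling is expected, and your standards sound fine. Polystyrene is about 5% denser than water, so 10 µm beads sink several millimetres an hour even in the fridge, and a small bottle will clear within a day or so. Easy redispersion and a reading of 10.1 µm are what you want to see. Just compare that figure with the certified mean and uncertainty for your lot, which may differ slightly from the nominal size.

Before each use, invert or roll the bottle until no film remains on the bottom, then sample promptly. If you see doublets, about 30 seconds in an ultrasonic bath usually separates them. Avoid hard shaking, because bubbles can be counted as particles. Dispense a few drops into a clean tube rather than putting a pipette into the stock.

Keep storing the bottle upright and tightly capped, away from the back wall of the fridge, since freezing can clump the beads permanently.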